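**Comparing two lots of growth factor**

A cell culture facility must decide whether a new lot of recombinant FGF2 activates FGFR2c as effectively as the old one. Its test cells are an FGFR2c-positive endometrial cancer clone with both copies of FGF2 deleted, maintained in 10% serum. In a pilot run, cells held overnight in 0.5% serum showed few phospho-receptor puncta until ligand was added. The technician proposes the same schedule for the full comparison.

Data of this kind arise when antibodies against FGFR2 and phospho-FGFR bind close together, allowing attached probes to generate a fluorescent spot by proximity ligation. Spots reflect receptor activation from any source, so serum is customarily reduced beforehand to quiet the baseline.

That custom can mislead when the question is whether cells stimulate themselves. Starvation may suppress endogenous FGF2 and conceal a loop, even as added ligand works normally. The evidence is limited and reports from different laboratories conflict, with some FGF loops persisting in serum-free cultures. Readers investigating such a loop should check their own cells in 10% serum, with a starved comparison and ligand measurements in both.

This clone has no FGF2 gene and therefore no endogenous FGF2 to lose. The ligand of interest comes from the vial, and the technician's schedule is appropriate.

1. Culture the cells for about 48 hours, until they are 60–70% confluent.
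2. Wash all wells and incubate them in 0.5% serum for 16 hours.
3. Apply matched dilution series of the two lots, spanning 10 ng/mL, for the final 30 minutes. Supply heparan sulfate at 5 µg/mL in every well.
4. Include vehicle alone, 300 nM infigratinib alone, and each lot with infigratinib. Keep the vehicle concentration constant.
5. Fix with 4% paraformaldehyde for 30 minutes and develop the assay alongside single-antibody controls.
6. Image at fixed settings, divide puncta by nuclei, and subtract the vehicle value.
7. Repeat on separate days, and compare the maximal responses and the concentrations giving half-maximal signal.

Give most weight to the rising part of each curve, since saturating doses can make unequal lots look alike. Accept the new lot if its response is blocked by the inhibitor and matches the old lot within the facility's preset tolerance.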